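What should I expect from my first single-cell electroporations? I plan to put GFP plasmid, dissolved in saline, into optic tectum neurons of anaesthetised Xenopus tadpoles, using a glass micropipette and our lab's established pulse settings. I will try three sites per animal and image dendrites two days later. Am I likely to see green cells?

Yes, at some of your sites. Your plan does resemble one that fails, because a fluid suited to the cell's exterior will be present while its membrane is porous. Sodium-rich fluid may then disturb ion gradients, though that is unproven. For this to cost you labels, the preparation has to be one that tolerates it badly. Mouse cortex appears to be, since blind electroporation with saline finds cells there without labelling them, and potassium gluconate internal solution is the default.

You are working in tadpoles, however, where saline is known to work. The mouse finding doesn't overturn that. Keep the plasmid in saline, use your established pulses, and image at two days as planned, expecting isolated fluorescent neurons.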